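A psychologist would naturally assume that someone who picks the lower-valued of two options is exploring. But once the rewards are reversed, that option is usually the old favourite. I see from my reading that a person with stronger habits then earns a higher exploration score without exploring any more.

Microscopists have similar trouble in scoring whether two proteins lie together. At super-resolution, a scarce protein appears as sparse, noisy dots, which probably weakens its correlation with a marker. Greater abundance could pass for closer association. Both numbers respond to something that their names leave out.

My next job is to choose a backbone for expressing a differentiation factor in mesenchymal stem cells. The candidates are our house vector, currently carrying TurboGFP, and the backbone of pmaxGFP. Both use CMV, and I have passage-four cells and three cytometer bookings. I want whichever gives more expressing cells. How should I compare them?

Percent green is the obvious score, and reporter brightness would enter it as habit and abundance enter those others, since dim cells get lost in autofluorescence. The analogy can't tell me which plasmid gains. It happens that swapping pmaxGFP's reporter for its nonaggregating relative TurboGFP reduces both intensity and percent positive. I could end up choosing pmax for a protein that I intend to cut out.

Unlike a habit, this difference can be removed by cloning. I'll put our TurboGFP, with the same translation start context, into pmax. I'll then transfect equimolar amounts on three days, gate with a nonfluorescent plasmid, and choose from the within-day ratios of percent positive and intensity for the two vectors with identical reporters.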